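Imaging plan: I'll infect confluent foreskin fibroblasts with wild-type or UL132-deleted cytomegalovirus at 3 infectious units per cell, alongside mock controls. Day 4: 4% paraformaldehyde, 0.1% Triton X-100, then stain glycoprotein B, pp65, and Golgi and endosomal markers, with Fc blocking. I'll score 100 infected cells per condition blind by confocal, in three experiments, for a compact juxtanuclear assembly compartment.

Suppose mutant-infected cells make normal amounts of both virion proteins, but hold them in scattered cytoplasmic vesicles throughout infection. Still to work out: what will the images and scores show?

Scoring for a compact assembly compartment rests on how cytomegalovirus behaves in fibroblasts late in infection: it reorganises Golgi and endosomal membranes into a large structure beside the nucleus, where virion proteins accumulate. Your cells and day 4 timing suit that method. Applying it to a mutant assumes that the infection has reached the late stage and that infected cells remain recognisable without the structure. Normal amounts of glycoprotein B and pp65 support both assumptions, so you can identify infected cells by staining and score their organisation separately.

A single time point could make delayed assembly look like failed assembly. For that to mislead you, mutant cells would have to form the compartment after day 4. In the case you describe, the proteins remain scattered throughout infection, so day 4 is representative. You would need later samples to demonstrate that persistence from images, but it doesn't alter the prediction.

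Ordinary immunofluorescence also assumes that antibodies bind only through their antigen sites. Cytomegalovirus makes Fc receptors that collect in the assembly compartment and can produce false juxtanuclear staining, especially with rabbit antibodies. Your Fc block addresses this, and an isotype control on infected cells would confirm it. Paraformaldehyde followed by mild Triton should preserve the difference between a compact body and dispersed vesicles.

Expect most wild-type infected cells to show a compact juxtanuclear concentration of glycoprotein B and cytoplasmic pp65, often against a kidney-shaped nucleus, with Golgi markers ringing an endosomal centre. Mutant cells should stain clearly but show scattered cytoplasmic puncta, probably with less orderly Golgi and endosomal markers, and few should score positive. Some nuclear pp65 may appear in either infection. Mock cells should have ordinary Golgi ribbons and no viral staining. The much lower mutant score would correctly indicate defective assembly compartment formation despite normal production of these proteins.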